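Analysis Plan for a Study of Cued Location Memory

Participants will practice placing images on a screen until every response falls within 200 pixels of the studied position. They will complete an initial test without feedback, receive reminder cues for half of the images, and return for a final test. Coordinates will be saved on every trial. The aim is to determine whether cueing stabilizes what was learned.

Our primary outcome will be drift, the Euclidean distance between an image's initial and final placements. Generous criteria leave lasting personal offsets, which cues presumably preserve, and distance from the studied position can conceal this even after baseline adjustment because it ignores direction. After excluding initial guesses and matching items on initial error, we will test participants' uncued minus cued drift against zero. Accuracy will also be reported, as drift's advantage remains provisional. It will become primary unless, with conditions pooled beforehand, most participants show less drift than final error.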